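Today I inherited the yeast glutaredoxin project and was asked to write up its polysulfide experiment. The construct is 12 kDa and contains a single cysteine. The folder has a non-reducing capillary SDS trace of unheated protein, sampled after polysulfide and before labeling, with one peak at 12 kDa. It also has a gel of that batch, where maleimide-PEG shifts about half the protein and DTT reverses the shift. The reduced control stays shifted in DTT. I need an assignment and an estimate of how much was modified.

Before I assign this, I should ask whether the shifted monomer could have come from something else. That happens when polysulfide crosslinks two subunits and the bridge opens during PEG labeling. In that case, even a fully dimeric sample can pass for persulfidated monomer, and only material taken before labeling reveals it.

The capillary trace gives me that view. It comes from the same treated batch, with no reductant or heat, and a covalent dimer would have appeared around 24 kDa. The only peak is at 12 kDa, so the protein was already monomeric and the concern does not apply. A lone cysteine also rules out an internal bridge.

I can do the ordinary analysis without repeating anything. I will divide the shifted band's intensity by the total of shifted and unshifted bands, then subtract any fraction still shifted after DTT. My write-up will say that roughly half the protein was captured as a DTT-reversible adduct, supporting a persulfide or longer sulfur chain on the monomer. I will leave chain length unspecified, since these measurements do not resolve it.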